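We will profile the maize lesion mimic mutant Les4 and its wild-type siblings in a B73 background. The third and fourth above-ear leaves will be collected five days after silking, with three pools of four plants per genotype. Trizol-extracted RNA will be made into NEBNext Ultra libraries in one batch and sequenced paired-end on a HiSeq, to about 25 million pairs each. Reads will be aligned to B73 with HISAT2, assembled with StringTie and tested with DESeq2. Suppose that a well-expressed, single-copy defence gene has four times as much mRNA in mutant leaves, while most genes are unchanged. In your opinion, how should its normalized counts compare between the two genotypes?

The gene's normalized counts should be about four times as high in Les4 as in its wild-type siblings, corresponding to a log2 fold change near 2. For example, a wild-type mean of 1,000 counts would be matched by roughly 4,000 in the mutant.

The point worth considering is whether a strong defence response could distort normalization. Sequencing measures each transcript's share of a library, so heavily induced genes can take reads away from everything else. DESeq2, however, estimates its size factors from the median ratio across genes. Because most genes are unchanged here, that median is anchored by stable genes and corrects for both sequencing depth and shifts in composition. The fourfold difference will be preserved.

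The rest of the design supports that expectation. Gene length and sequence-dependent library biases are the same in both genotypes and cancel in the ratio. A single-copy gene in a B73 background should align cleanly to the reference, and the samples share leaf position, developmental stage and library batch. At 25 million pairs, a well-expressed gene should receive hundreds to thousands of counts, so counting noise will be only a few percent.

Variation among the three pools will move the estimate somewhat away from exactly four, but with ordinary agreement between replicates, DESeq2 should identify the gene as clearly upregulated in the mutant.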